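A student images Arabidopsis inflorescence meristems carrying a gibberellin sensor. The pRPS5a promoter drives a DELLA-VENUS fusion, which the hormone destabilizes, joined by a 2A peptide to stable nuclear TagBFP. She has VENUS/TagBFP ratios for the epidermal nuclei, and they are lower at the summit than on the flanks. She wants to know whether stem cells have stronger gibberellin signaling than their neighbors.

**Does the dip establish stronger signaling?**

No. Even without a degron, pRPS5a-driven VENUS-2A-TagBFP reads lower at the meristem center, for unknown reasons.

**What should she measure next?**

She should map the ratio in a nondegradable line with matching promoter, fluorophores, linker and localization, imaged identically.

**What would justify the claim?**

The sensor must dip further than that control. She should calculate center/periphery for each plant, divide the sensor mean by the control mean, and bootstrap plants from both lines. Only a quotient convincingly below one supports stronger stem-cell signaling.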